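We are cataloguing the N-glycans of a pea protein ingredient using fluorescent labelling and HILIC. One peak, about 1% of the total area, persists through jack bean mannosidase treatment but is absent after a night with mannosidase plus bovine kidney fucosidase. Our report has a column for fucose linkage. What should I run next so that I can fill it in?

A peak disappears whenever any activity in the tube attacks it, and kidney fucosidase may bring up to roughly 0.2% β-N-acetylglucosaminidase. Overnight, that is probably enough to uncap a scarce GlcNAc-terminated glycan for mannosidase to trim, with no fucose involved. Before pursuing linkage, treat a fresh aliquot with glucosaminidase alone, beside an untreated control. A shift reveals terminal GlcNAc. Then measure the intact glycan's mass to see whether its composition includes fucose (146.06 Da), extra GlcNAc (203.08 Da) or both. Leave the column blank until fucose is established.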